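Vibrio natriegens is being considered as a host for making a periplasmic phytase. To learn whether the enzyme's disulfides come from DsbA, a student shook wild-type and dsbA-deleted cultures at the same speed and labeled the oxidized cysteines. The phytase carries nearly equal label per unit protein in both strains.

Calling the phytase DsbA-independent could discard a real substrate. Growth supplies reduced protein while background oxidation, probably by air, removes it. Balancing these rates gives the mutant's reduced fraction: oxidation half-time / (oxidation half-time + doubling time). Oxidation that outpaces growth therefore hides the defect despite identical shaking.

Slow that reaction by growing both strains from thin inocula in completely filled, sealed screw-cap tubes, beside an aerated pair. Acid-quench immediately on opening, and compare strains within each condition. This reasoning comes from E. coli, so check whether sealing widens the difference for a known substrate.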